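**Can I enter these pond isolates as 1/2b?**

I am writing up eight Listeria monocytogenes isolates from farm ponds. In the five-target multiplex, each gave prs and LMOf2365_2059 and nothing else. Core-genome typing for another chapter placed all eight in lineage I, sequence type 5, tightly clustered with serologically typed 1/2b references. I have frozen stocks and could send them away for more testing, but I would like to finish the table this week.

**Best answer**

Yes, enter them as 1/2b.

That pair of bands needs a second look when it is the only evidence for the serotype, particularly in water or wildlife isolates. Serotype 4b strains of sequence type 782 give it because they lack LMOf2365_1900. Some 1/2a strains also give it, having dropped lmo0737 and picked up LMOf2365_2059. Another PCR would return the same bands in either case.

Your core-genome result already excludes both. The 1/2a lookalikes belong to lineage II, and yours are in lineage I. Lineage alone would leave the 4b clone in play, but you also know that yours are sequence type 5 and sit beside confirmed 1/2b strains. That evidence comes from relatedness across the genome, so it is independent of the few markers on your gel.

The ordinary reading of the band key therefore stands, and the stocks can stay in the freezer. Put "IIb" under PCR profile and "1/2b" under serotype, give core-genome clustering as the supporting method, and finish your table.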